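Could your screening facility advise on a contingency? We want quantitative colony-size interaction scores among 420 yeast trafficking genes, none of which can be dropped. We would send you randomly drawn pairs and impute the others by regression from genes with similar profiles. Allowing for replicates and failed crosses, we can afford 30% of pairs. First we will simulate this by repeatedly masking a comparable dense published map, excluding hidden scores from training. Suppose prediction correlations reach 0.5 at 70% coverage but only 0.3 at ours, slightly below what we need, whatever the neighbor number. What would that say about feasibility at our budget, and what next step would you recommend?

Among 420 genes there are 87,990 pairs, so your budget buys about 26,400. What would produce a correlation of 0.3 with that many measurements? The map might contain too little predictable structure, or the scores might be too noisy. But reaching 0.5 with the same data and method shows that usable structure exists, so something is being lost as coverage falls.

Is it only the number of measurements? Your regression must first recognize similar genes, using partners against which both were tested. At 70% random coverage, two genes share about 49% of partners, roughly 205. At 30%, they share 9%, roughly 38. Because strong interactions are rare, those few partners may carry almost no signal, and the best apparent neighbors among hundreds will often be accidental. Changing the neighbor number cannot repair a noisy ranking. Your result could therefore arise from scattering the measurements randomly, even if the budget were sufficient.

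What else would the same money buy? Crossing a common panel of 68 genes against all the others, including each other, takes 26,214 pairs. Every gene remains in the study, any two share nearly twice as many partners, and the panel genes have complete profiles. An unmeasured pair can then be predicted by expressing one gene's profile as a regularized combination of panel profiles and using those genes' measured scores with the other. The risk is that small modules with no panel representative will be predicted poorly, so improvement is plausible but unproven. Comparisons of panels with scattered sampling have given mixed results across labs.

If that design scored well, could the success be false? It could if the panel were selected using hidden scores. Choose it from prior annotation, spanning complexes and trafficking steps, as you would for the real screen.

I would read 0.3 as a shortfall of random sampling with this predictor, leaving feasibility at your budget open. Next, rerun the simulation with the common panel at equal cost. If it reliably meets your target, send us that design. If it also falls short, seek more coverage before commissioning crosses.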